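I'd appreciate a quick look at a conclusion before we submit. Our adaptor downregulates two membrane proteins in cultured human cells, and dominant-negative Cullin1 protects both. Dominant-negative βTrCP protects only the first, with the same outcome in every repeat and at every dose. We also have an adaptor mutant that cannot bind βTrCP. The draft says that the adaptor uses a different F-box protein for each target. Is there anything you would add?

Please hold that sentence, because both targets could still require βTrCP. The dominant negative can fail reproducibly for one substrate while succeeding for another. Nobody knows how common that is, but you can resolve your case as follows.

1. Generate cells lacking both βTrCP1 and βTrCP2, with every allele confirmed by sequence.
2. Complement them stably with each paralog individually. An adaptor may prefer one, as HIV-1 Vpu prefers βTrCP2 for degrading CD4 and tetherin.
3. Within each line, take the ratio of surface signal without adaptor to that with adaptor. Cover several target amounts, check total protein, and use your first target and an unresponsive protein as controls.
4. Assay your mutant beside wild type. Expect knockout to erase their difference and complementation to restore it. A surviving difference could reflect another interaction lost through the mutation.

If the second target's ratio collapses toward one and recovers on complementation, write that it requires βTrCP too. If it stays high while the first target is rescued, you have grounds to test other F-box proteins.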